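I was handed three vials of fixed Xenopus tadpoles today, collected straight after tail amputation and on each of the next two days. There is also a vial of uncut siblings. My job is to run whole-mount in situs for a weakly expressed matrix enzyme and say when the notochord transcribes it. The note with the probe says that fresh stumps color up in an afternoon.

That afternoon only tells me about an open notochord. By day one, epithelium will have covered the cut, and reagents will struggle to enter. If I stop everything when the fresh stumps look good, I could record a shutdown that never happened.

So I will work out conditions on the healed animals. They get 15 minutes in proteinase K, 10 minutes per wash in PBS with 0.2% Tween, and around 24 hours in BM Purple plus levamisole. I will try 10 µg/mL enzyme at room temperature and back off if the wound epithelium or blastema frays. A blank notochord that evening is no reason to stop, but darkening sense controls would be.

I want fresh stumps under both schedules as positives, even if some saturate. Sense probes cannot reveal failed entry, so I will also snip some of the fixed siblings to see whether the message was already there.

These timings are thinly tested, and I cannot assume they equalize penetration. Before claiming any trend, I will section unstained tails and probe those.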